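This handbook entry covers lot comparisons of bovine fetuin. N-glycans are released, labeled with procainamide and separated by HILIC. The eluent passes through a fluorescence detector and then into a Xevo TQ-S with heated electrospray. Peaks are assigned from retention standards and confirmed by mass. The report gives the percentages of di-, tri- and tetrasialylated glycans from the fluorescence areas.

1. Set desolvation heat and gas for the LC flow, and tune voltages for clear mass confirmation. Optimizing heat, gas and capillary voltage against sialic acid loss matters when abundances come from MS areas. Here they are recorded upstream, where the source cannot alter them.
2. Divide each fluorescence area by the total glycan area and multiply by 100, because each glycan carries one fluorophore.
3. Sum the percentages within each sialylation class and compare lots directly, since no source correction is needed.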